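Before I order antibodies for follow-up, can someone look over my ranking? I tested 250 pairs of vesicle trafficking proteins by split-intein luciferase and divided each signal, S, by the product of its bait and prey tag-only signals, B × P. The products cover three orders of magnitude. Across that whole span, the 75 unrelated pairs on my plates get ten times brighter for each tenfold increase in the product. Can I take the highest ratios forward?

Background in these screens climbs with bait and prey abundance, and its rate of climb determines the right correction. When it rises much less than proportionally with B × P, division pushes well-expressed pairs too far down, and you should score against a log-log line fitted to negatives.

Your unrelated pairs rise tenfold per tenfold, which is a slope of one. Division therefore removes the trend, and a fitted line would give essentially the same order. Keep S/(B × P) and follow up the top pairs that stand clear of your negatives.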